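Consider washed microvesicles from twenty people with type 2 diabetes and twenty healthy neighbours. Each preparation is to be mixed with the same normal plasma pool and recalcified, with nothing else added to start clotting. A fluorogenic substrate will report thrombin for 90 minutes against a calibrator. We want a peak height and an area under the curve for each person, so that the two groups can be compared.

Vesicles initiate clotting weakly, and plasma's tissue factor pathway inhibitor (TFPI) restrains initiation. Weak samples therefore rise late, repeat poorly and often never finish, leaving no area and an inflated peak. Omitting corn trypsin inhibitor and phospholipid leaves that restraint intact. It follows that TFPI must be blocked: incubate the plasma with inhibitory antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. With less restraint, background activation could also show, so collect the pool in low-contact-activation citrate tubes. Tube choice is less firmly established, so verify flat treated blanks alongside finished healthy curves.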